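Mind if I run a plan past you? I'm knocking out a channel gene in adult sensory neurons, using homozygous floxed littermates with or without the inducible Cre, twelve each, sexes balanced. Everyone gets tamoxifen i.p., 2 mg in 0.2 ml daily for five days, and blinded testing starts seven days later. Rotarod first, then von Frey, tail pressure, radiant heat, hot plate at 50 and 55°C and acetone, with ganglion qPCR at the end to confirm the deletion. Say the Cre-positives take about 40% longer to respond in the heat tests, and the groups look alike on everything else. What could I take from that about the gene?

Tamoxifen can affect sensitivity and activity, and some may remain after seven days. Both groups receive the same course, however, so its direct effects are shared. It would need to act differently in Cre-positive mice to create this gap.

Cre activation or the transgene insertion could itself affect sensory neurons. To explain the result, though, it would have to delay heat responses by 40% while sparing touch, pressure, cooling and coordination, an unlikely pattern for general toxicity. Tamoxifen-treated Cre mice without floxed alleles would formally exclude it.

Channel protein may also outlast its transcript, so terminal qPCR could overstate the loss at testing. That would tend to shrink or hide effects and would not create a heat deficit.

With deletion confirmed, the reasonable conclusion is that the gene contributes to normal noxious heat responses in adult sensory neurons, without evidence of a general motor impairment. No requirement was detected for the mechanical or cooling responses at this time point. The result does not establish whether the channel senses heat itself or helps transmit the signal.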